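An enzymologist naturally assumes that a run long enough for the normal enzyme will serve for its mutants. With enzymes that rupture bacteria, however, an impaired variant may appear idle for an hour and still clear the suspension by three, possibly because wall damage must accumulate first.

Vaccine researchers likewise expect T cell responses to crest together. Yet in mice given a tumor self-antigen in a viral vector, the antitumor response can emerge weeks after the antiviral peak, perhaps because suitable cells are rare. In each field, the faster response sets a cutoff that the slower one cannot meet.

**Worked case**

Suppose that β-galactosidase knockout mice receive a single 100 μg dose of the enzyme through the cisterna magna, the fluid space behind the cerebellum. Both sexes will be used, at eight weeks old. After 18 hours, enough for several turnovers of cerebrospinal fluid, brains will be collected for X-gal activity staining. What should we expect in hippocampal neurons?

The interval is justified by something quicker than the outcome being scored, which leaves a slow positive indistinguishable from a true negative. Fluid turnover occupies the place of the normal enzyme or the antiviral peak, and neuronal accumulation that of the delayed response. The neurons will probably be unstained, and the route might be abandoned unfairly.

After injection into a ventricle, this enzyme stains mainly around vessels during the first day and shows in hippocampal neurons only at about 48 hours. The cisternal route needs its own timing, and may differ in reach as well. Collect pilot groups at 48, 72 and 96 hours, assessing neurons and vessels separately against wild-type and untreated knockout sections. Where color is confined to vessels, try a longer interval before declaring uptake unsuccessful.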